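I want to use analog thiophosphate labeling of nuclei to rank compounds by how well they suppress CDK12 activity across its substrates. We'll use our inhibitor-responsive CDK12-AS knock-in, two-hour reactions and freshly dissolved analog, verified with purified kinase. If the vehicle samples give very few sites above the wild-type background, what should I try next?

Degraded analog would be the usual suspect, but your purified-kinase check excludes it.

Consider instead what the line's responsiveness actually certifies. It tells you that removing an activity has consequences, which can be true of a very small activity. An assay that counts newly made product needs much more than that. In your nuclei, the resident CDK12-AS may be too sparse, or may find its sites already phosphorylated. With vehicle samples barely above background, moderate and potent compounds would both erase the signal, and you would lose the ranking.

Try more kinase first, since a knock-in can inhibit beautifully and label poorly. Express tagged CDK12-AS on top of the edited alleles, verify the increase on an immunoblot, and pull it down to confirm that it binds cyclin K. Then compare alkylated aliquots with and without the extra kinase on a thiophosphate ester blot. Emptying sites by inhibitor pretreatment is untested, so put your effort into the supplemented line, and begin ranking once its specific signal is clearly stronger.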